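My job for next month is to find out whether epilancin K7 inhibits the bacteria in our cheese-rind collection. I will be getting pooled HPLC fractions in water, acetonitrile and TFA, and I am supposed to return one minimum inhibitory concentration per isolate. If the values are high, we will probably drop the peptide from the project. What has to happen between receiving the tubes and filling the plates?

A quick dry-down and a stock in water could make me dismiss a useful peptide. Its relative epilancin 15X looks much weaker handled that way after TFA purification than after repeated lyophilization from dilute HCl. K7 may gain a different amount, but that treatment is my best bet. I'll dry the fractions, then run at least three cycles of dissolving in 2 mM HCl, freezing and lyophilizing. After that I'll take the solid up in sterile water and measure its concentration. Every batch gets the same handling, so I'm booking five days on the lyophilizer.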